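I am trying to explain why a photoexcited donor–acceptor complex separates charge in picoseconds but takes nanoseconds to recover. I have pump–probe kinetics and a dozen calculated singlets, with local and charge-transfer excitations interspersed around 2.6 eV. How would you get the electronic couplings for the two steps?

Most people would try two-state fragment charge difference. With crowded excitations, however, the large ground-state gap magnifies mixing errors. Even fairly pure states can yield recombination couplings 30–100 times too high, whereas separation couplings vary within about threefold either way.

Instead, diagonalize the donor-minus-acceptor charge matrix across the ground state and all twelve singlets. Transform the Hamiltonian accordingly, rediagonalize its neutral and charge-transfer blocks, and take the elements linking them. Add states until these converge. The effect is not seen consistently, so test both approaches against your pump–probe kinetics.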